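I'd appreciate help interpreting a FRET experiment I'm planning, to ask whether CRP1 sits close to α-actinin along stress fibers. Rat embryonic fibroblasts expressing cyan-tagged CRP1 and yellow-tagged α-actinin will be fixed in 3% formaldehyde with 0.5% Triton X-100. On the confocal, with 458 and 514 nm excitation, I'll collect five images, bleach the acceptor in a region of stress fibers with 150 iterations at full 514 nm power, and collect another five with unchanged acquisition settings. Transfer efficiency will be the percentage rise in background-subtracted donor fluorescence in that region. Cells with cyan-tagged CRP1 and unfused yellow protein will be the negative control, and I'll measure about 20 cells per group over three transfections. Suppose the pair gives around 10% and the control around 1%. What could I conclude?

Destroying an acceptor brightens its donor if the two were close enough to exchange energy, which for cyan and yellow proteins means less than roughly 10 nm. The question is whether anything else could produce your rise.

Intense bleaching can convert a little yellow protein into a cyan-emitting product, mimicking FRET. However, that product is more troublesome with 405 nm excitation than with your 458 nm line, and your control undergoes the same fixation and bleach yet rises only 1%. Provided its prebleach yellow signal is broadly comparable, which you can read from the images you will already have, neither conversion nor chance proximity to free yellow protein plausibly explains a tenfold larger rise. Donor bleaching during imaging and incomplete acceptor bleaching would both reduce the measured increase. Fixation also prevents fresh molecules from moving into the region.

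A 10% rise is a credible size for two tagged cytoskeletal proteins, since many donors will have no tagged partner nearby. Strictly, efficiency uses the postbleach intensity as the denominator, so it corresponds to about 9%.

If the difference holds across the three transfections, you can conclude that the pair undergoes FRET, and that some of the tagged CRP1 lies within roughly 10 nm of α-actinin along stress fibers. That is molecular proximity, consistent with direct binding or membership of the same complex.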